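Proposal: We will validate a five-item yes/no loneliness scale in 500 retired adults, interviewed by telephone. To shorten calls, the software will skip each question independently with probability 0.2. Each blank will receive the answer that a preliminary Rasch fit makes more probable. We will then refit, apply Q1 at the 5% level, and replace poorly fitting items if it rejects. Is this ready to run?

Review: Many readers will fear that the loneliest people will leave the most gaps, but the software chooses these skips by chance, so they are unrelated to loneliness.

My concern is that best predictions will be tested as though they were observations. A probability model expects the less likely outcome to occur some of the time. Always choosing the favourite turns a gradual rise in probability into a step, and makes each inserted value a fixed function of the remaining data.

Here, people with a 70% chance of saying that they lack company will be assigned "yes" every time that question is skipped. Q1 compares observed and expected counts within score groups, and will detect the resulting distortion. Expect it to reject a true model about six times in ten, which could cost you perfectly good items.

The plan therefore needs changing. Inserting the likeliest answer creates misfit even with completely random gaps, and your refit will not absorb it. Fit all observed answers by marginal maximum likelihood, leaving the blanks empty. False rejection should then be about one in ten, so cross-check fit on complete cases. If you need a full table, calculate p = 1/(1 + exp(δ − θ)) from item difficulty δ and trait level θ, and draw "yes" with probability p, which keeps rejection near 5%. Do this only for people with at least three answers, keep everyone else's observed responses, and report difficulties from the unfilled fit.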